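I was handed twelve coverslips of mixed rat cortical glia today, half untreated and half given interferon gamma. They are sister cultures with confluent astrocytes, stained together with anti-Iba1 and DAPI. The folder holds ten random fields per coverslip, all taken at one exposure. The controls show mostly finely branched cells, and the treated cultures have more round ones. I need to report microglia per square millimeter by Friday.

Does the label show both shapes? I would worry if these had been stained with isolectin IB4, because branched microglia can fade into the astrocyte background with that lectin, leaving untreated cultures undercounted. But these were stained for Iba1, which labels branched and round cells alike, and the fine branches are visible in the controls. An ordinary count will do. I will code the files, count each nucleus inside a positive cell body, and divide by the area imaged. Then I will compare the groups, using one density per culture.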